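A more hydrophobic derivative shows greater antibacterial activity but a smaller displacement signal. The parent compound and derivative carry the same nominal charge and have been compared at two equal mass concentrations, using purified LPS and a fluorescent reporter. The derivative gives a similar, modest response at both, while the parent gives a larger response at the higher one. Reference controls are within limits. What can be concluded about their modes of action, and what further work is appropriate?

These data don't establish different modes of action. They show only that the derivative's greater activity isn't matched by a greater displacement signal under these conditions. My best guess is that its hydrophobicity improves membrane insertion while aggregation limits its free concentration or its signal in the assay. With surfactant-like monocations, the signal can peak near the MIC and then fall, probably because mixed micelles with LPS quench the reporter again, so the two doses could straddle a peak. However, its flat response could also reflect saturated binding with partial displacement, or direct interference with the reporter. Reference controls wouldn't detect these effects. A smaller signal therefore needn't mean weaker binding.

I'd proceed in this order:

1. Convert the doses and MICs to molar units, since a heavier derivative supplies fewer molecules at equal mass.
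2. Run 10 to 12 twofold dilutions in triplicate, extending well below the present doses and the MICs. An early plateau or peak could conceal tight binding, so compare the compounds where both curves are rising.
3. Repeat without LPS to detect direct reporter interference, and check for aggregation by light scattering, including with LPS, since mixed micelles need both. If either appears, use lower concentrations or a dye-free method such as ITC.
4. Measure outer membrane permeability with NPN and inner membrane damage with SYTOX Green, alongside killing at 0.5 to 4 times the MIC.
5. Compare MICs with added magnesium and against a Gram-positive strain, and measure haemolysis.

Strong magnesium antagonism would support uptake through electrostatic LPS binding. Rapid membrane damage with Gram-positive activity and haemolysis would instead favour general membrane disruption by the derivative.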